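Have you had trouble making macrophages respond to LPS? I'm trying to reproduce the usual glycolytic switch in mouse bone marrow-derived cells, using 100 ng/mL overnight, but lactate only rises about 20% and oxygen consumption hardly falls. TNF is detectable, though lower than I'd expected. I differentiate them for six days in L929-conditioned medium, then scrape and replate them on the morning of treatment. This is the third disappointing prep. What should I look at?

I'd look first at the same-day replating, then at whether the cells make nitric oxide. The fall in respiration after overnight LPS depends largely on nitric oxide from iNOS, so weak activation can give some TNF with little metabolic change.

1. Let the cells recover. Scraping damages them and can blunt the response. Lift on day six or seven with cold PBS and 2 to 5 mM EDTA, ideally from non-tissue-culture plastic, and rest them overnight. Plate about 50,000 to 80,000 viable cells per 96-well Seahorse well, since sparse cultures make little nitric oxide.

2. Strengthen the stimulus. Adding 10 to 20 ng/mL IFN-γ with the LPS induces iNOS much more reliably, though it needs reporting as a different condition. Use medium with ample arginine, such as DMEM.

3. Try fresh LPS. It aggregates and sticks to plastic, so vortex well and avoid storing dilute solutions. Your 100 ng/mL should be enough.

4. Check differentiation. L929 batches vary, especially worth remembering if all three preps shared one. Expect over 90% of cells to be positive for both F4/80 and CD11b. If they fall short, use 20 to 25 ng/mL recombinant M-CSF for seven days.

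5. Check the lactate measurement. Change the medium at stimulation, subtract a cell-free blank, and normalise to final cell number, because serum contributes lactate and untreated cells may keep dividing.

The quickest test is to split one prep into rested and freshly scraped cells, giving each vehicle, current LPS, fresh LPS, or fresh LPS plus IFN-γ. Measure TNF at four to six hours, then lactate and nitrite (by Griess assay) at 24 hours. Good activation typically gives nitrite in the tens of micromolar.

If only IFN-γ restores the switch, iNOS induction was limiting. If nitrite is high but respiration persists, check the oxygen assay with rotenone and antimycin. If everything stays weak, move to recombinant M-CSF and another serum lot, and confirm the mouse strain, as C3H/HeJ has defective TLR4.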